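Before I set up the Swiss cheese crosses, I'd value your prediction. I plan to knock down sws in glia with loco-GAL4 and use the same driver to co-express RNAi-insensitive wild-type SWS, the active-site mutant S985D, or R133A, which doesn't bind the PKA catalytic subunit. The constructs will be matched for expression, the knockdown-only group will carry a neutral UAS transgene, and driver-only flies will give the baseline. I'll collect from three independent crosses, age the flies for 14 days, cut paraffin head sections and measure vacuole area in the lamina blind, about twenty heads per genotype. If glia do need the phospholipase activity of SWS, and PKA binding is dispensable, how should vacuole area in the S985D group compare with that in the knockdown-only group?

I picture a glial cell at the lamina in one of these flies. Once loco-GAL4 switches on, its own sws message is depleted and the replacement protein arrives under the same driver. If that protein is S985D, the cell has plenty of SWS but lacks the serine needed to hydrolyse phospholipid. Hour after hour it makes and turns over membrane with the same enzymatic deficit as a knockdown-only cell. Under the stated hypothesis, retaining PKA binding does nothing to relieve that, so its wrapping deteriorates and vacuoles accumulate over the 14 days. Fixation then captures that accumulated damage, which will not reverse during collection or handling.

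I do wonder whether the inactive protein could harm the cell in its own right, by interfering with residual SWS or holding on to too much PKA catalytic subunit. To change the comparison, it would have to add substantial damage beyond the knockdown. An effective knockdown leaves little endogenous activity to inhibit, and matched wild-type SWS imposes a similar protein load and should also bind PKA. Mutant-specific toxicity is possible, but nothing here points to it, and it isn't needed to explain degeneration in a cell already short of the enzyme. Expressing S985D without the RNAi would be worthwhile if that group turned out clearly worse.

I also consider whether a second UAS construct could dilute GAL4, weakening the RNAi and mimicking partial rescue. The neutral UAS transgene gives the knockdown-only cells the same competition, so that should not separate the groups.

I therefore expect vacuole area in the S985D group to be about the same as in the knockdown-only group, with both well above the driver-only baseline. Wild-type SWS and R133A should bring it down towards baseline, and that contrast would support a glial requirement for phospholipase activity with PKA binding dispensable.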